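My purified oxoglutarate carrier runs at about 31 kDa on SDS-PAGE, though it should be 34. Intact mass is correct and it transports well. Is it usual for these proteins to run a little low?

Yes, that's normal. Mitochondrial carriers, like many helical membrane proteins, often run a few kDa below their true mass because they bind SDS differently from soluble markers and may not unfold completely. The correct intact mass rules out truncation, and good transport shows that the protein is functional, so carry on and report it as an apparent mass of 31 kDa.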